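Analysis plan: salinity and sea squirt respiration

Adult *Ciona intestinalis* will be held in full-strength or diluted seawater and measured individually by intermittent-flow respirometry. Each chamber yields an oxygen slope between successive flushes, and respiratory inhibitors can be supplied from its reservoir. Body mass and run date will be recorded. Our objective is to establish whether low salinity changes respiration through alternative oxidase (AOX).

The conventional estimate, vehicle minus salicylhydroxamic acid (SHAM), assumes that other oxygen consumption holds steady. However, high doses of SHAM or cyanide (KCN) alone can roughly double or triple uptake in unstressed animals, while stress can abolish or reverse that response. Such a shift could masquerade as AOX recruitment at low salinity.

We will therefore assign about ten animals per salinity to each of vehicle, SHAM, KCN and both drugs. Solvent, pH and exposure time will match, and every treatment will have animal-free blanks. A pilot will identify the lowest SHAM dose that maximally suppresses cyanide-resistant uptake.

The primary endpoint is apparent AOX capacity, rate(KCN) − rate(KCN + SHAM). It depends on SHAM's specificity and does not represent normal flux. Uptake with both drugs will be reported as residual.

Each animal's mean slope will be modelled on drug, salinity, their interaction, mass and date. Because evidence for stimulation is mixed, we will check each drug's signed change from vehicle. Any stimulation, or reductions totalling well over 100%, will rule out pathway percentages.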